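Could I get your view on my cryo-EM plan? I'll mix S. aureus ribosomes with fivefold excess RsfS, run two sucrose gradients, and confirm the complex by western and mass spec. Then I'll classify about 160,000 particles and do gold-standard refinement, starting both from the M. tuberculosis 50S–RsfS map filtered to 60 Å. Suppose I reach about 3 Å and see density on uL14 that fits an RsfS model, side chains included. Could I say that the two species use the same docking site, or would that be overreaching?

Our starting map already contains RsfS, so let's ask whether alignment could print it into the result. RsfS is roughly 13 kDa and 30 Å across, about one percent of the subunit's mass. At 60 Å it is at most a faint bump, and the ribosome drives alignment. Both half-maps share that reference, so their agreement alone cannot exclude low-resolution bias. But side chains at 3 Å are twenty times finer than anything we supplied, so imprinting cannot plausibly explain them.

Next, could RsfS fall off? The gradients take hours and remove our fivefold excess, so a complex lasting only minutes would be lost. However, western and mass spec test for retention, and even 20% occupancy would leave roughly 30,000 particles if most picks are usable 50S subunits. Heavy loss would give us weak or absent density. Nor is that modest excess likely to create an ordered, nonspecific site that survives two gradients.

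So yes, with density matching the S. aureus side chains, we can say that both species dock RsfS at the same site on uL14. We should superpose the structures on uL14 to compare orientation, and claim identical residue contacts only as far as the M. tuberculosis map resolves them.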